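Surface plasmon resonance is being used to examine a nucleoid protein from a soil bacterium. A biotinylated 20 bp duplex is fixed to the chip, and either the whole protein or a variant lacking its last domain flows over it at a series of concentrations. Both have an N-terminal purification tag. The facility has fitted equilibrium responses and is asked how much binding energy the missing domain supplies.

Both analytes are tagged at the same end, and both meet only one length of DNA. Subtracting their binding energies assumes that the tag costs each the same amount.

Let the tag multiply the whole protein's KD by a and the variant's by b. With R = KD(variant)/KD(whole), it follows that:

R(tagged) = R(untagged) × b/a.

The energy difference per molecule is kT ln R, so the tag adds an error of kT ln(b/a). This vanishes only when a equals b. If the tag covers a backup DNA contact, a can stay near one while b becomes large, because the variant depends on that contact. Testing the whole protein alone measures only a.

To obtain b/a, cleave and repurify both proteins, rerun them, and divide tagged R by untagged R. If cleavage is impossible, try the tag at the other end. Use 20, 40 and 60 bp duplexes of matched GC content, since extra contacts on longer DNA can change the verdict. Report untagged values for each length. How often b/a departs from one is unknown, so judge yours against replicate error.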